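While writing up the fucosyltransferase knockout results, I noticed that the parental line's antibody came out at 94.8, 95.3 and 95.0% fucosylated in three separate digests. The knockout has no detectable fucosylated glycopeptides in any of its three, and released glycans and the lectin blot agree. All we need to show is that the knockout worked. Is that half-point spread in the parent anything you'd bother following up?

No, that's excellent agreement for three separate digests. Your parent averages 95.0% with a standard deviation of about 0.25 percentage points, which is comfortably within ordinary digestion and integration variation. Going from that to undetectable, with released glycans and the lectin blot agreeing, shows that the knockout worked.

For the write-up, report the knockout as "not detected" rather than 0%, give a detection limit if you already have one, and describe the digests as technical replicates if they came from one antibody batch. You could write: "Fucosylated glycopeptides accounted for 95.0 ± 0.3% of the parental antibody's glycopeptide signal (mean ± SD, three digests) and were not detected in any knockout digest, consistent with released glycan analysis and lectin blotting."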